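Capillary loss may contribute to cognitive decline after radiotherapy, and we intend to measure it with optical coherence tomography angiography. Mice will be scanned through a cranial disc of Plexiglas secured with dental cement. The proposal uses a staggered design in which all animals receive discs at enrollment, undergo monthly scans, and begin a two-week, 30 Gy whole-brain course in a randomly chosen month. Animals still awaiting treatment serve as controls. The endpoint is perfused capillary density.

**Design decision.** Parallel cohorts will replace the staggered starts. Irradiating a cemented Plexiglas disc can reduce its optical quality, pushing faint capillaries below the detection threshold. Apparent vessel loss would then follow treatment whichever month was chosen. Earlier scans and waiting controls would offer no protection, since their discs would be unexposed.

**Procedure.** Mice of the same age will be assigned at random to the full course or matching anesthesia, with no implant present. Discs will go in roughly 7–14 days after the final session, as healing and weight allow. That timing is provisional. Both cohorts will be scanned one, two, and three months after treatment.

**Estimation.** A blinded analyst will segment all scans using one rule. We will report irradiated minus control density at each month, with confidence intervals based on animals. There will be no change-from-baseline score, so sample size will reflect variation between mice.

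**Verification.** We will compare structural signal strength and large-vessel sharpness at constant scanner settings. Disc degradation is only weakly documented, and its effect at our wavelength is unknown. Returning to staggered starts would require demonstrating lasting optical equivalence of exposed and unexposed discs in vivo.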